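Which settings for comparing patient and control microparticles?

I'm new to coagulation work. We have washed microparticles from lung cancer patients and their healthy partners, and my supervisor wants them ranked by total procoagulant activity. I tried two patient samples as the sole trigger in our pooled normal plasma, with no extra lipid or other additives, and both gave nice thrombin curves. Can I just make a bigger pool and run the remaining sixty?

Best answer: Not yet, because the partners' samples are the harder test. Plasma contains tissue factor pathway inhibitor (TFPI), which restrains weak triggers even when you rightly leave out lipid and corn trypsin inhibitor. Most healthy curves may still be unfinished at 90 minutes, and once lag times pass about 20 minutes, expect poor duplicates. You would lose endogenous thrombin potential and overestimate peaks at the bottom of your ranking.

The fix is an inhibitory anti-human TFPI antibody. Add it to thawed plasma at 100 µg/mL to begin with, and hold at 37°C for 15 minutes. Treat the calibrator plasma too. Mix 70 µL of this with 10 µL particles and 20 µL Tris-buffered saline containing 0.5% albumin, warm for 10 minutes, then start with calcium and fluorogenic substrate.

For your new pool, buy low-contact-activation citrate tubes so the unbraked plasma doesn't fire by itself. Being plastic is no guarantee. The tube advice has thinner support than the antibody advice, so titrate on a trial plate and look for flat blanks alongside finished partner curves.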